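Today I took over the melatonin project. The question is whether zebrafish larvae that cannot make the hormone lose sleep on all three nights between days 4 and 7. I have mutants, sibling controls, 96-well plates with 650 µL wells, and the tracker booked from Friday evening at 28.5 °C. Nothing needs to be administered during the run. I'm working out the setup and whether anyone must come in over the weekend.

My instinct is to leave the wells open for air and replace lost water daily. But a 20% loss would mean 25% saltier medium, followed by sudden dilution and a disturbed fish. Sealed larvae apparently do fine and reportedly stay active longer, although the salt explanation is unproven. So on Friday I'll fill the wells level, wipe the rims dry, and smooth optical adhesive film around every well. It stays on until Monday. I'll plate spares, exclude wells with bubbles because they can spoil tracking, and check that controls remain lively on the last day.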